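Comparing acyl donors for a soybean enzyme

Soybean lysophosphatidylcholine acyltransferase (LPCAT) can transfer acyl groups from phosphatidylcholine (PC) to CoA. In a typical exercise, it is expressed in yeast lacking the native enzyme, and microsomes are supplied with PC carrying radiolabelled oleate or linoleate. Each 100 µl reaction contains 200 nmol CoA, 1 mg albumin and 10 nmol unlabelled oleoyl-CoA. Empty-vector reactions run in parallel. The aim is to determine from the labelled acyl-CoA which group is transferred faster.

Counting acyl-CoA is appropriate whenever the product survives the incubation. It fails with ricinoleate, whose CoA ester is hydrolysed by yeast microsomes about five times faster than oleoyl-CoA and is scarcely protected by albumin. That substrate requires adding the free acid in the chloroform phase to the acyl-CoA, with a CoA scavenger control to exclude phospholipases.

Here the labelled groups are oleate and linoleate. Both are ordinary unsaturated C18 fatty acids, whose CoA esters remain recoverable with this much albumin. The usual analysis can therefore proceed.

Stop the reactions with acetic acid and chloroform/methanol. Retain the aqueous phase with the denatured albumin, since the protein carries most of the acyl-CoA. Wash three times with chloroform to remove labelled PC, then saponify, acidify, extract and count the fatty acids. For each substrate, calculate:

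Transfer = (acyl-CoA dpm − empty-vector dpm) / specific radioactivity.

Express the results per minute and per milligram of protein. The substrate with the higher value is the preferred donor under these conditions.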